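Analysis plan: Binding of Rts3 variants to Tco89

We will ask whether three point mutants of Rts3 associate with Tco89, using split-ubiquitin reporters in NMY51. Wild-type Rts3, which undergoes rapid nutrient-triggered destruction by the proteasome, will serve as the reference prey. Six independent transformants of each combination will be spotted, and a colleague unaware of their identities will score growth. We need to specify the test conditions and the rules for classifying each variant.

No variant will be classified as nonbinding from ordinary plates, because even wild-type Rts3 gives no signal there, probably owing to its degradation. It does give a signal with the complete MG-132, DMSO and SDS mixture.

Selective and growth-control SD agar will therefore contain 75 µM MG-132, 0.5% DMSO and 0.003% SDS. Parallel sets will be plain or contain only DMSO and SDS. Each will carry the variants, the wild type and a negative control prey, and will be scored after three days at 30°C. We will immunoblot both fusions in each condition, since the variants may respond differently.

Pair-specific growth restricted to the full mixture, with increased prey, will count as an interaction signal and support masking by degradation. Signals arising with DMSO and SDS alone will be flagged as additive effects, and selective growth of the negative control as background. Where prey does not increase, growth will suggest another drug effect and a blank will be recorded as uninformative. We will report no detectable interaction only when a variant accumulates but stays negative while the wild type grows.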